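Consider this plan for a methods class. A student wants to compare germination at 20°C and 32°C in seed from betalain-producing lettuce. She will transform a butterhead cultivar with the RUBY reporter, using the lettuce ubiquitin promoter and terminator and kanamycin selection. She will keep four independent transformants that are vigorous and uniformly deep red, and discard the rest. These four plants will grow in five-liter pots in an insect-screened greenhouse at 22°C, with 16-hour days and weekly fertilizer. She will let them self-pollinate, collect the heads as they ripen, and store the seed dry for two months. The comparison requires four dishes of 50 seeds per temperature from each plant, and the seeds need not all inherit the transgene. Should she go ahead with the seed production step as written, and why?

She needs 4 × 50 × 2 = 400 seeds from each plant. A healthy lettuce plant normally yields thousands, so the plan looks comfortable provided these plants are normally fertile.

The insect screen is no obstacle because lettuce self-pollinates. Long days at 22°C, five-liter pots and regular feeding should support flowering, and collecting ripe heads limits shattering losses. Two months of dry storage should preserve viability. Segregation does not reduce the usable count, since the seeds need not carry the transgene. Kanamycin exposure ends long before flowering, and although tissue culture occasionally causes sterility, it is unlikely to do so in all four independent lines.

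What all four do share is heavy pigment production. RUBY converts tyrosine into betalain, and a ubiquitin promoter should keep that pathway running in flowers and developing seed tissues as well as leaves. Keeping only uniformly deep red plants selects for the greatest sustained diversion of tyrosine and accumulation of its products. That could impair pollen, seed set or filling, and vigorous leaves do not establish fertility. Even seeds lacking the transgene depend on the red mother plant, so segregation would not necessarily rescue the yield.

Poor fertility is an inferred risk, but she would discover it months after discarding the plants that could have replaced these four.

I would therefore not have her proceed exactly as written. She should keep the growing conditions, but retain several paler or partly red independent transformants alongside the deep red ones. She should then check the first ripe heads for filled seed and choose her four parents only when each is on course for 400. I expect the paler plants to be the more dependable seed producers. I am unsure whether the darkest will actually fall short, but confident that the extra pots are worthwhile.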